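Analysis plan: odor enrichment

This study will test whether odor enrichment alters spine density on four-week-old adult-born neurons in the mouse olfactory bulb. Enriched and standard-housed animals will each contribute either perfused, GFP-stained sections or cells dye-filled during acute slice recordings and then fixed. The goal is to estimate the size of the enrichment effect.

Enriched-to-control ratios will be calculated within each preparation. In the mouse dentate gyrus, three-week-old adult-born granule cells patched, filled and fixed in slices display just above half the perfused spine density, a deficit that bright filling does not rule out. Bulb neurons may behave similarly. We will therefore measure filled density ÷ perfused density in both housing groups, matching cell age, dendritic layer and imaging depth, before converting any value. Ratios will be transferred only where they agree, and the primary analysis will leave densities unpooled.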